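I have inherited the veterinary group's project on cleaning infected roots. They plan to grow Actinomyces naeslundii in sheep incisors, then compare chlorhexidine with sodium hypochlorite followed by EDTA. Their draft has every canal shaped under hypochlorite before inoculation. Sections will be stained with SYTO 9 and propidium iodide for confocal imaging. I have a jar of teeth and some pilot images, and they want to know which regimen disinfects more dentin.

My first thought is to divide red by total fluorescence, but that assumes only dead bacteria turn red. Hypochlorite degrades collagen, EDTA worsens the erosion, and the damaged dentin can stain red with no bacteria present, probably by retaining dye. The color fades away from the canal, just as killing would. I should expect the ratio to flatter hypochlorite.

First, then, I must change the preparation, or every group will carry damage that neither washing nor thiosulfate repairs. I will shape under saline, remove the smear layer with sonically activated 17% EDTA, and rinse in ultrapure water. A pilot will establish the shortest exposure that opens the tubules.

Next come controls. Besides untreated infected and uninfected roots, I need uninfected roots given each full regimen, imaged with identical settings at matching depths and levels. Saline cannot reproduce this background. The evidence is mostly qualitative, from one group, with no correction factor, so these roots will tell me what sheep dentin does.

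At high magnification, I will accept bacterial signal inside tubules and reject rings and diffuse staining. My criteria must find almost no killing in uninfected roots. Otherwise, I will report fluorescence as confounded and use culture.

On coronal, middle and apical cross-sections, I will outline the dead bacterial zone and subtract the lumen, measuring colonization likewise from green in infected controls. Depth alone would mislead because sclerosis makes penetration uneven. I will then draw 16 equal sectors and calculate the fraction of evaluable ones with green bacteria inside the zone the irrigant reached.

Finally, I will model treatment, level and sclerosis grade with a random intercept for tooth, logging skewed areas and treating sector counts as beta-binomial. I will compare matching levels and report area alongside survivors, labeling both exploratory, particularly in a different animal's teeth.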